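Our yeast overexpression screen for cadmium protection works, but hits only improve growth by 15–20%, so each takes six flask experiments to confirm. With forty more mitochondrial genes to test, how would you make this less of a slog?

I'd switch to competition assays, which compound a small advantage and put the control in the same well. A 15% faster grower goes from 1:1 to nearly 3:1 in ten reference doublings.

1. Spend one run optimizing the dose with your best hit. Start around 50% inhibition, and use one batch of medium and cadmium stock throughout.
2. Mix each candidate 1:1 with a fluorescent empty vector strain in deep 96-well plates. Forty genes with three independent transformants, with and without cadmium, fit in three plates.
3. Include unlabeled empty vector and a known hit on every plate, to measure the label's cost and plate variation.
4. Grow in selective medium for 15 to 20 generations, diluting before saturation, and measure starting and final ratios by flow cytometry.
5. Rank by change in log ratio per generation, comparing with untreated wells to separate protection from general growth effects. Take only the best five or so into flasks.

Without a cytometer, use plate reader growth curves with four transformants each, randomized positions and medium in the edge wells. Pooling all forty and sequencing is better if you plan many doses or metals.

If your scatter is mostly between transformants, suspect 2-micron copy number. CEN or integrated constructs with a strong promoter should need fewer replicates.

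If your host has functional HAP1, as W303 does, include BY4741 in the dose run. Its Hap1 defect mildly weakens mitochondria and makes ferredoxin's protection against copper easier to see. That may not carry over to cadmium, so switch only if your hit's advantage grows.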